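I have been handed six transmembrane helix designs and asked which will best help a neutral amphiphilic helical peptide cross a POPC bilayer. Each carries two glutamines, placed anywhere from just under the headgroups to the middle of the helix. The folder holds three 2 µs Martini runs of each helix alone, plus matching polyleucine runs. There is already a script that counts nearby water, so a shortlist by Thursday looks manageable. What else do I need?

A quick water ranking would undersell my central glutamines. Midplane polar residues ease crossing by depleting lipid tails while staying dry, whereas hydration peaks at intermediate depth. So I'll average the tail beads within 2.0 nm of each helix laterally and 0.5 nm of the midplane vertically, then rank by the drop from polyleucine, minding replica errors. Water, counted within 2.5 nm laterally and 2.0 nm vertically, will separate close candidates. Labs report mixed results here, so I'll check my favorites against the wettest design with free-energy calculations.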